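How much does cold really stop? Less than I thought, judging by today's reading. Neutrophils in chilled cattle blood begin to die within hours, and their oxidative burst weakens. Changing the anticoagulant buys no time, so isolation should start within about three hours.

In cold lysate, a shortened protein can be degraded during a binding assay while the complete one survives, possibly because the proteasome remains active. It then looks like a weak binder. Both samples carry on changing, and the second shows that loss can be selective.

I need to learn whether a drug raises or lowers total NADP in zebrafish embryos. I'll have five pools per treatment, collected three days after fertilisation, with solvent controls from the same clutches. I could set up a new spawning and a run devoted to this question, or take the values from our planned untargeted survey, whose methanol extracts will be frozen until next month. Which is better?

The survey extracts would be my chilled blood, and treated and control embryos my two lysates. If the drug changes how well the cofactors last, I could mistake survival in the tube for abundance in the fish. Untargeted profiling of cancer cells can give the wrong NADP direction despite replication, probably through degradation and interconversion. For embryos it's a suspicion, with the sign unknown.

I'll take the new spawning. I'll homogenise in cold 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid, neutralise after about three minutes, and quantify NADP+ and NADPH by same-day targeted LC-MS. Separate spikes into both groups should show little conversion and closely similar recovery. The survey can supply precursors and pentose phosphate intermediates, which I'll check before stating a direction.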